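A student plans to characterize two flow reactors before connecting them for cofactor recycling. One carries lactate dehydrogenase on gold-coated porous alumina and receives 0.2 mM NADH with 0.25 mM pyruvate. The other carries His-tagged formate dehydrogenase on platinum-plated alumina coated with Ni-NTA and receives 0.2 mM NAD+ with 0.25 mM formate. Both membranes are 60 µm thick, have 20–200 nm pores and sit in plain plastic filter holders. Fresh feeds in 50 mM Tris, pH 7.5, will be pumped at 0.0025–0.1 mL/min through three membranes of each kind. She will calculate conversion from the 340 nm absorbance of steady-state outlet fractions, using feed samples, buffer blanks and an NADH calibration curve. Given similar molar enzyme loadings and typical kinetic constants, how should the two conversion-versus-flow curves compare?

Conversion depends on reaction rate multiplied by residence time. A 60 µm membrane holds roughly 3 µL per square centimetre, so for that area the contact time runs from about a minute to two seconds.

Lactate dehydrogenase typically turns over a few hundred times per second, and 0.25 mM pyruvate is near its Km, giving roughly 100 per second. Formate dehydrogenase manages only a few turnovers per second at saturation, and 0.25 mM formate is far below its Km of several millimolar, giving roughly 0.1–0.3 per second. At similar loadings, the rates differ by several hundredfold or more.

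Could reactions on the metals upset this comparison? Any NADH oxidation would add to apparent conversion on gold and subtract from it on platinum, reinforcing the same order. To close the gap, platinum would have to reduce NAD+ about as fast as lactate dehydrogenase consumes NADH. That is implausible on a coated surface with no applied potential and only dilute formate in aerated buffer.

The lactate dehydrogenase curve should therefore lie well above the other throughout. With ordinary loading, it should approach complete NADH conversion at slow flows and decline only as flow becomes fast. The formate dehydrogenase curve should show its best, probably partial, conversion at 0.0025 mL/min and then fall roughly in inverse proportion to flow, leaving very little at 0.1 mL/min.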